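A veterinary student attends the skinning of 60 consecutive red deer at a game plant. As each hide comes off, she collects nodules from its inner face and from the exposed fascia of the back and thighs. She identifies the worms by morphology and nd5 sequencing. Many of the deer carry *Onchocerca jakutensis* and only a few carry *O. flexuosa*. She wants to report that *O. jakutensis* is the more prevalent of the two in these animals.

**1. When would skinning make such a ranking misleading?**

It would mislead if only hides were searched. *O. jakutensis* nodules cling to the hide, whereas *O. flexuosa* nodules are mostly left on the back muscles.

**2. Does that apply to her work?**

It does not. She also searched the freshly exposed fascia, so she sampled both species where they lie.

**3. How should she proceed?**

She should divide the number of deer positive for each species by 60, counting mixed infections toward both, add confidence intervals, and report the ranking as planned.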